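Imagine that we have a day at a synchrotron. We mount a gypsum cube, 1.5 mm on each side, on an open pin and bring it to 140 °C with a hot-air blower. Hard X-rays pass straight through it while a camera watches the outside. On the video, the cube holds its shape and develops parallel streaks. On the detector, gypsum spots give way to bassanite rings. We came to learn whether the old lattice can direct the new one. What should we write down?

We can write that this cube became mostly random, but that leaves our question open. Think about where its water goes. The blower sweeps the faces, where oriented needles can form. In the middle, water is thought to pool, dissolve the gypsum and deposit new crystals pointing every which way. A millimetre or two is enough, and that interior dominates our signal. A brighter beam or a stronger blower will not cure it.

So we change the specimen. We grind fresh gypsum, pass it through a 35 micrometre sieve, and only then heat it, uncovered, for an hour at 130 °C. Now we must look at grains individually, since a heap of perfectly oriented grains lying at different angles also gives rings. We spread them from absolute ethanol onto a carbon-coated grid and take electron diffraction patterns at several points, working fast before the beam alters them. When a porous remnant of one gypsum crystal diffracts as one bassanite crystal, we have evidence of inheritance.

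At what size does the behaviour switch? That is unsettled, and you would need a thickness series on one instrument to find out.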